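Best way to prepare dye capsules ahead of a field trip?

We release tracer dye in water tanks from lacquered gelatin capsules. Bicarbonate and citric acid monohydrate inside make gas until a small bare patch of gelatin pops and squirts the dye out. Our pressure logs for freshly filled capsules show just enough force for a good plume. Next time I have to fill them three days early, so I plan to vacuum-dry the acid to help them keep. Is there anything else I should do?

You would be counting well-preserved capsules as working ones, when they could have lost over half their burst pressure. The acid's own water helps drive the reaction. Without it, gas builds slowly while the wet patch apparently weakens, giving a late, feeble pop.

Leave the acid undried. Fill and heat-seal in foil at 15–19% relative humidity, then store at room temperature without desiccant. Expect similar pressure but slower firing. If you must dry the acid, protect the patch while pressure builds. Evidence is limited, so log five fresh and five stored capsules before leaving.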